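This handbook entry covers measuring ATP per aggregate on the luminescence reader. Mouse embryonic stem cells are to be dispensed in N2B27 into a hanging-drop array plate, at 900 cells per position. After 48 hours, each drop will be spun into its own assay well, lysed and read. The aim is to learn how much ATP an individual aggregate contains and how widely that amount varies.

1. Grow the aggregates in non-adherent, round-bottomed 96-well plates by default. In ordinary N2B27 drops these cells form several unequal aggregates, although they form one with serum and LIF. The reader would sum them, overstating ATP per aggregate and hiding their differences. Wells give one each.

2. Measure diameters before lysis, because wells are not proven more uniform than drops under matched conditions.

3. If the array is required, photograph about ten intact positions at 48 hours, then count and measure their contents. Drop shape could affect the outcome, and lysis destroys the evidence. One aggregate in each means that you can proceed.

4. Where drops hold several, divide the mean ATP per drop by the mean count per drop, including small aggregates. This estimates average ATP per aggregate, assuming complete transfer and little signal from loose cells. Report the counts and sizes alongside it.

5. Take any estimate of variation between individuals from wells containing one aggregate each, because dividing a summed signal cannot recover the spread.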